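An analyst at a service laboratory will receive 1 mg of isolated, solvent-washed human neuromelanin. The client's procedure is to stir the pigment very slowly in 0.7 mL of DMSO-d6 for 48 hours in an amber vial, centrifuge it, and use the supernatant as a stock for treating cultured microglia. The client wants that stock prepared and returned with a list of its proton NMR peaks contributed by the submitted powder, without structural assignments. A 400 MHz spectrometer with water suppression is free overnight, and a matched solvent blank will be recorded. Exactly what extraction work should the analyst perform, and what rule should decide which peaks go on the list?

Your powder will probably remain largely undissolved, since neuromelanin is poorly soluble in DMSO. It can still release associated lipids, small soluble fragments and leftover washing solvent. All of those count as contributions from the submitted powder, so you needn't distinguish them. Sonication, heat or base might strengthen the spectrum, but would change the stock your client ordered. Bound iron may broaden some signals, which could shorten the list without invalidating it.

The DMSO-d6 brings its residual signal at 2.50 ppm, satellites and absorbed water near 3.3 ppm. Water can shift or grow between samples, and suppression distorts its neighborhood, so differences there cannot be credited to the powder. The solvent signal is an adequate reference, so nothing needs adding to a liquid destined for cells.

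The vial, cap and stir bar also spend two days with that solvent. Amber glass limits photochemistry, and very slow stirring makes abrasion unlikely. However, liners, centrifuge tubes and used stir bars can release organics that rival the extract from 1 mg. Your matched blank covers this as long as matching includes the handling.

Finally, the NMR tube will hold most of your 0.7 mL, so the measured portion has to be returned. An ordinarily clean tube or vial risks carrying endotoxin, which microglia respond to at levels NMR cannot see.

Stir and centrifuge exactly as specified, with no further extraction. Use new, sterile, endotoxin-free labware, including the NMR tube, and take the blank through identical handling. Record both spectra identically overnight, then return the recovered supernatant. List peaks with signal-to-noise of at least 3 that are absent from the blank or at least three times stronger, excluding solvent and water-suppression regions. I am fairly confident this captures the powder's detectable contribution, even if few peaks qualify.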